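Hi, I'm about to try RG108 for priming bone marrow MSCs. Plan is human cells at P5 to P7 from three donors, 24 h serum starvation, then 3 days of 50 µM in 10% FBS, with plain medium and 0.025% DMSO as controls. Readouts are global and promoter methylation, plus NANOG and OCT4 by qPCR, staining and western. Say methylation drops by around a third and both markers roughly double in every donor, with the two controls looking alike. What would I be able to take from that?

The first question is whether 50 µM RG108 could produce this pattern by harming cells or selecting survivors. RG108 is a non-nucleoside inhibitor that is not incorporated into DNA, and it is generally well tolerated at this exposure. For selection alone to double a marker, at least half the cells would have to be lost or outgrown, and lowering global methylation by a third would also require a markedly hypomethylated subpopulation in every donor. That is unlikely, and losses on that scale would be obvious in cell counts at harvest. Slower division would tend to reduce demethylation, which depends largely on replication.

That dependence raises the question of whether three days is enough. MSCs at these passages might manage roughly one to two doublings after serum returns. Complete inhibition of maintenance methylation would halve the level with each doubling, so a fall of a third is feasible, although it implies substantial inhibition. The matching controls show that solvent is not responsible, and starvation is common to all groups.

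The markers need more care. NANOG and OCT4 are expressed at very low levels in MSCs, and pseudogenes and OCT4B can contribute to the signal. Agreement between RNA and protein is reassuring, provided the assays are specific for NANOG and OCT4A, the no-RT controls are clean, the bands are the right size and staining is nuclear. Even so, twice a low baseline remains far below the level in pluripotent cells.

The result would support the conclusion that RG108 lowers DNA methylation and modestly raises NANOG and OCT4 in MSCs from these three donors, consistent with epigenetic priming. It would not establish pluripotency, improved function, or that promoter demethylation directly caused the increase. The plan can proceed, with colony formation, differentiation and persistence after washout as the next tests of whether the priming is useful.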